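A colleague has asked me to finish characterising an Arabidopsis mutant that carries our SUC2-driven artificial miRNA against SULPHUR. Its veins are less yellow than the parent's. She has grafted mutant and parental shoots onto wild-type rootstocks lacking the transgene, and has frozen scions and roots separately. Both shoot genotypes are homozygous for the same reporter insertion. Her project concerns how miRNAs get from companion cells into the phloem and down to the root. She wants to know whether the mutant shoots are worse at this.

A mobile silencing reporter tests the interfaces between the cells that make the RNA and the place where it is measured. With SUC2, that route includes entry into sieve elements, mostly through primary plasmodesmata, followed by phloem transport.

This causes trouble when someone reads vein halos as a measure of local spread. Phloem delivery can keep halos visible despite defective secondary plasmodesmata, and for that question I would move expression to the epidermis with ATML1. But her question is about phloem entry and delivery to the root. That is exactly the route SUC2 tests, so I'll keep her reporter and use the grafts as they are.

First, I'll check her records to confirm that the unions had healed and that plants with adventitious scion roots were excluded. Such roots carry the transgene and would look like successful transport.

Second, I'll quantify the artificial miRNA in each scion and its own rootstock, using the same normalisation throughout. Nontransgenic roots will give me the assay background.

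Third, I'll divide rootstock abundance by scion abundance for every graft and compare mutant with parent, treating independent grafts as replicates. The root signal alone would not do, because a shoot that makes less will deliver less even when transport is normal.

Fourth, if the mutant scions do contain less, I'll add grafts with hemizygous reporter scions to see how the ratio behaves when only the supply falls.

Finally, I'll interpret the comparison. A lower ratio would support impaired phloem entry or long-distance delivery, although it would not separate the two. Less miRNA with an unchanged ratio would point towards production or stability. I'll word the conclusion in terms of shoot-to-root transport, since that is what these grafts measure. No new construct is needed, and I can start extracting RNA tomorrow.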